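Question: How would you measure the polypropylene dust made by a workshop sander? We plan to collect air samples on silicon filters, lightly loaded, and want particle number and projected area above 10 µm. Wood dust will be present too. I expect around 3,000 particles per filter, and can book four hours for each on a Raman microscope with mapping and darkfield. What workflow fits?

Best answer: Be careful where you save time. With so many objects, you will be tempted to spread a little signal over the whole surface. But brief readings fail first where an object responds least, usually around its outside, and software then files those places under background.

For you, that means polypropylene rims and some entire fragments dropping out of a clustered map, making the workshop look cleaner than it is. Quick mapping tends to understate number, and area more so.

Get both from a darkfield photograph instead. Use local thresholding, and validate it on several hand-marked images. Then pick a random subset and record about 20 s near each particle's centre for library matching. Measuring 400 takes a little over two hours plus stage movement. Count the confirmed polypropylene, add up its optical area, and multiply both by the number detected over the number measured, here 3,000/400.

People get mixed results on how much maps miss, so use some spare time to map a small field and compare it with the confirmed optical area there.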